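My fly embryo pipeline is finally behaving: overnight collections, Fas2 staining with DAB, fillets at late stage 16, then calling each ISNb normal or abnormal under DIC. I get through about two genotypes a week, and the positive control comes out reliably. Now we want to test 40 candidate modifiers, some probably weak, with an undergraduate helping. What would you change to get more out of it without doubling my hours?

I'd screen in a sensitized background and split the work into a quick first pass and a careful retest. Weak modifiers often do nothing alone, so cross each candidate into a hypomorph or overexpression line from your pathway that gives roughly 30% abnormal ISNbs. Check that a known modifier shifts that baseline before setting up all 40.

Filleting is probably your bottleneck, so batch everything before it. Have the undergraduate run crosses, collections and fixation, bank embryos in methanol at -20°C, and stain six to eight genotypes together with a baseline control. Collections of three to four hours, aged to late stage 16, will save you sorting through overnight plates. Use lacZ balancers so you can discard unwanted embryos before dissection.

For the first pass, fillet about eight embryos per genotype and score A2 to A7 on both sides, giving up to 96 hemisegments. Replace normal or abnormal with a few categories, such as bypass, stall, and missing innervation at 6/7 or 12/13. This takes little extra time and catches changes in severity that leave the total unchanged. Have the student code the slides, and record results by embryo, since hemisegments within an animal aren't independent.

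Treat that pass as a ranking, because it will reveal shifts of 20 to 25 percentage points but miss many of 10. Retest the top eight or so from fresh crosses with 20 to 30 embryos each, then confirm with an independent allele and score each candidate without the sensitizer. Four genotypes a week is a reasonable target once the student can fillet, which they can learn on spare controls.

If your phenotype is an obvious bypass, whole mounts cleared in 70% glycerol may be enough for the first pass. Keep fillets for subtle innervation defects. Fluorescence is worth adopting only if you need extra markers, as imaging usually adds hours. Before starting, photograph examples of each category, including borderline calls, so your scoring doesn't drift.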